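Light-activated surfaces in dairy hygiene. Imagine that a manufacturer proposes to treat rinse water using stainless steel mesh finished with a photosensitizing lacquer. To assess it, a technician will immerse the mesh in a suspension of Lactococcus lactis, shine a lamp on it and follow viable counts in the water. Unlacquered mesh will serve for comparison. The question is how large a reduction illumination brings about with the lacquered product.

A coating can change how many cells disappear without any light. Over a couple of dark hours, suspended E. coli drops by approximately half with uncoated, roughened acrylic, but only slightly with ZnF16Pc-coated acrylic. Deducting the uncoated loss consequently hides part of the light's effect. Whether lacquered steel behaves similarly has to be checked by testing both meshes with the lamp on and off. Given unequal dark losses, the technician should record the unlacquered loss separately and report the lacquered mesh's log reduction under illumination less its own log reduction in darkness.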